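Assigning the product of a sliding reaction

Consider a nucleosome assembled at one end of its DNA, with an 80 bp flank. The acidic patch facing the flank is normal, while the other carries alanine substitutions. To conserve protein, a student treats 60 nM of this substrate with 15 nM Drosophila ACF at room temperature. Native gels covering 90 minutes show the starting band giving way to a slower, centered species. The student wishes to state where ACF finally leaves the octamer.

Nucleosomes outnumber ACF four to one here, so at most one eighth carry an enzyme dimer at once. This substrate should travel through the center toward the far end, but with so little enzyme the onward journey can take overnight to days, making the intermediate look final. Extend sampling to 4, 17, 48 and 90 hours, and run 100 nM ACF in parallel. Assign a destination only when late samples several-fold apart match each other and the excess-enzyme product. These timings are only roughly known, so check them with a pilot.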